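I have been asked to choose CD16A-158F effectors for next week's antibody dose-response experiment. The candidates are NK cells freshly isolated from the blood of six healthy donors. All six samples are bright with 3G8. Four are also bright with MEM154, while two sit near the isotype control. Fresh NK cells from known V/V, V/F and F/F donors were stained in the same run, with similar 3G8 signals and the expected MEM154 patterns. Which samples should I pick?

These patterns arise because 3G8 binds both CD16A variants, whereas MEM154 binds strongly only to V, and each signal also depends on how much receptor a cell displays. That dependence is the probable reason why NK-92 transfectants, which carry far less CD16 than blood NK cells, can be MEM154-dim even when they express V. With such a line I would need sequence before calling it F.

My samples are fresh primary NK cells, and they are as bright with 3G8 as reference cells of the same kind in which V is readily detected. Scarce receptor cannot explain the two dim samples, so the usual reading applies.

I will gate on live NK cells, divide each antibody's geometric mean fluorescence by that of its isotype, and compare the values with the reference donors. The two samples that are 3G8-bright and MEM154-dim type as F/F by staining. The other four carry V, and I do not need to separate V/V from V/F for this job. I will book the two F/F donors and go ahead.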